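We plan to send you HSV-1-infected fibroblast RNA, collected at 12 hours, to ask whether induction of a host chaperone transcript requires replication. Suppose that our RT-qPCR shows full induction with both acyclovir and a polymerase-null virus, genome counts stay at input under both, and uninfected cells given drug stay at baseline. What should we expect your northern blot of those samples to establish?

One might suspect that the drug itself induces the chaperone, but your uninfected control would exclude that. Two tests aimed at a single enzyme also invite caution, since one flaw can sway both. Polymerase blocks reduce viral RNA as well as DNA, which may extinguish a response and make it look dependent on replication.

That error requires the response to disappear. Yours would persist with replication demonstrably stopped, despite any drop in viral expression, so the ordinary reading holds.

Expect the blot to show induction under both blocks, supporting the conclusion that genome replication is not required. No further mutants are needed. Send equal amounts of RNA from each condition, and present the blot beside your genome counts.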